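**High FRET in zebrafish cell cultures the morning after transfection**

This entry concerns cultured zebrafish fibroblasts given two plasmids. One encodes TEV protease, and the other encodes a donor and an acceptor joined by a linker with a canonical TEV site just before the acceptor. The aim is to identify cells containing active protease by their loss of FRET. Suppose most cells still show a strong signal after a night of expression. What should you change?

Most people would first add more protease plasmid. In Cerulean–Venus reporters in human cells, however, a site in this position is only partly cut even at a high dose. More than half of the FRET remains, with wide variation between cells, so a strong signal does not show that the protease is inactive. Replacing the glycine just after the cut (P1′) with methionine makes matters worse, nearly abolishing cleavage.

In those reporters, keeping glycine and putting FLAG directly after it gives nearly complete cleavage with much less protease plasmid. For fish cells, treat this design as a starting point whose performance needs measuring.

1. Rebuild the linker with FLAG immediately after the P1′ glycine. Use FLAG itself, since other spacers are untested.
2. Transfect a fixed amount of reporter with 0, 100 or 850 ng of protease plasmid in a 12-well plate.
3. Measure FRET per cell the next day against the no-protease well.

Adopt the lowest dose that gives FRET near zero with little scatter. If much remains even at 850 ng, try different flanking residues or move the site before scoring any cells.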